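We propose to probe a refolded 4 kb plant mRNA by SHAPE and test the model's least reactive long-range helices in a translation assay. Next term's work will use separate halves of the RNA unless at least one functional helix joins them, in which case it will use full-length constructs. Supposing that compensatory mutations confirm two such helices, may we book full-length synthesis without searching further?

The candidates are preselected by a trait that some real ones lack, which tends to produce an undercount. Genome assembly suffers similarly when a demand for flawless overlaps excludes valid bridges across repeats. Here, SHAPE favours the dominant refolded conformation and may well miss functional pairings, probably transient or protein-dependent ones. An inventory would therefore need candidates from a fold without SHAPE, reactive strands included.

An undercount matters, however, only if the missing cases could change the decision. You need one helix joining the halves and would have two, each supported by mutation. Further discoveries could only add to that number. Keep the SHAPE-directed shortlist and, given those confirmations, book the full-length synthesis as proposed.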